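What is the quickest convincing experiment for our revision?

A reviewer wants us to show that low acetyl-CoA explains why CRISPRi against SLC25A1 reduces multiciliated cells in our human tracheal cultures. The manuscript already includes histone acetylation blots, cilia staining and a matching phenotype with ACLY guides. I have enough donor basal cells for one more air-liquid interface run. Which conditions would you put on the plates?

Give your first inserts to SLC25A1 knockdown cells expressing SLC13A5, with and without citrate, beside untreated knockdown and nontargeting controls. Tracheal basal cells have very little of this uptake transporter, so they need it to use the supplement. Verify the rise in cellular citrate. The combination should bring back some of the cilia, whereas SLC13A5 by itself should not.

Next, include wild-type SLC25A1 and transport-dead R282H, expressed comparably, to establish that transport matters.

Don't stake the revision on ACSS2 and acetate. The enzyme does increase acetyl-CoA, but the pair will probably leave you with fewer ciliated cells than knockdown alone. With spare inserts, vary each independently in both backgrounds, after checking how much acetate your medium contains.

Harvest around day 2 for accessibility and H3K27 acetylation at the FOXJ1 promoter, and around day 21 for FOXJ1 mRNA, ciliated area and goblet cells.

Citrate rescue, your ACLY result and an unsuccessful bypass would together support reliance on citrate-derived acetyl-CoA. Present separate pools as a hypothesis, because damage from ACSS2 overexpression is also possible.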